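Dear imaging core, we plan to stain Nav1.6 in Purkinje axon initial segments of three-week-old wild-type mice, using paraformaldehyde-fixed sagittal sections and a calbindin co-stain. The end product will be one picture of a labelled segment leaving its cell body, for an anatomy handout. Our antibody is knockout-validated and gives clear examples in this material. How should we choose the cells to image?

Simply browse for a clear one. Your plan does rely on binding in crosslinked material, where covered sites can make a target seem absent. Paraformaldehyde probably hides some Nav1.6 in this way, and an apparent shortage of positive segments in mutants can disappear with glyoxal and a better antibody.

To mislead anyone, however, the dark segments must enter a count or a comparison. You need a single illustration. Some of your segments may well be missed, but that cannot change where the channel lies in one that stains.

Keep your sections and usual protocol. Scan along the Purkinje layer for a calbindin-filled cell whose axon stays within the section and shows distinct Nav1.6. Collect a short confocal stack in both channels, avoiding saturation, and project it with a scale bar.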